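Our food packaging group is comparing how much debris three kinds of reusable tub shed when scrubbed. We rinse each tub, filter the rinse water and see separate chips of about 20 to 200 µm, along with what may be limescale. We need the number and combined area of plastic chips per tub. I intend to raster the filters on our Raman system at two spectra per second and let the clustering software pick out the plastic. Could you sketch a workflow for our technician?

Have your technician measure the chips with the camera, then identify them individually. A rapid raster gives faint edge spectra that clustering fails to assign, so chips shrink, break into patches or disappear. The tubs could seem to shed half as many chips as they do, with area understated even more.

Secure each filter flat and take darkfield images in which the smallest chip covers more than about 50 pixels. Smooth lightly and apply local thresholds, starting with 49-pixel and 9-pixel windows for large and small chips. Tune these against several manually outlined images, reviewing missed and spurious objects separately. Use less rinse water per filter if chips touch.

Then aim at solid material near each chip's centre for about 20 s and run a library match to exclude limescale. Try additional spots on a few chips to confirm that they agree. Report the number of plastic chips and their summed image areas.

Reports on mapping losses are inconsistent, so raster one field as well and compare its count and area with the confirmed optical values.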